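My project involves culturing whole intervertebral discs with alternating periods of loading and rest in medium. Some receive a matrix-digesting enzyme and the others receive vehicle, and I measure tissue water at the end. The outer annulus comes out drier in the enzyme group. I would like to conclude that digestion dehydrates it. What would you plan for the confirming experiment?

Find out which group changed. Control outer annulus can gain water in culture, leaving treated tissue looking dry even at its native hydration.

Randomize each animal's discs among day 0, vehicle and enzyme, measuring the first group before culture. Compare both cultured groups with that baseline by region, accounting for animal. Claim dehydration only if enzyme discs fall below it, and report any rise in vehicle discs as swelling. This effect has not appeared consistently across laboratories, so test for it in a small fresh-versus-vehicle pilot.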